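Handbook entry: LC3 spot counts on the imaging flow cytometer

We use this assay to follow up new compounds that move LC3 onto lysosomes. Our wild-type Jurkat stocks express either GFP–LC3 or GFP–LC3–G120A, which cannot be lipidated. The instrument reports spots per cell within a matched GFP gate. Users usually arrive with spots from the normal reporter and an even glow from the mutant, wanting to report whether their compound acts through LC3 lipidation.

1. Add ATG5-knockout cells before deciding. Wild-type cells make their own lipidated LC3, which may outcompete G120A, so a mutant that is diffuse there can still form spots in knockouts. Tighter gates and more events cannot fix this.
2. Immunoblot the knockout after chloroquine. LC3-II must be absent, or the possible competitor remains.
3. Express each reporter separately in knockout and parental cells. Run vehicle, compound and two hours of starvation. Starvation checks the system, because only parental cells with normal GFP–LC3 should respond.
4. Subtract each combination's own vehicle count, since knockouts accumulate p62 aggregates that register as spots.
5. Read the knockouts first. If both reporters respond, lipidation is dispensable. If only the normal reporter responds, investigate residual or ATG5-independent lipidation. If neither does, and lysosomes are still present, the parental pattern supports a requirement.
6. Confirm overlap with a lysosomal marker, then blot saponin-extracted cells. Compound-dependent retention of endogenous LC3-I supports binding without lipidation.

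Evidence for this masking is limited, and its frequency with compounds is unknown, so let the knockouts decide.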